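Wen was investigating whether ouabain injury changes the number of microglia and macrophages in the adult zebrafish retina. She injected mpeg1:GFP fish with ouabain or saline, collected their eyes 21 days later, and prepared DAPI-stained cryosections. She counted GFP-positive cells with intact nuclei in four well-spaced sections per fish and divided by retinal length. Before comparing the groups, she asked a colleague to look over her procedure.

Wen's procedure is suitable. The concern with mpeg1 reporters arises roughly 24–72 hours after a destructive retinal lesion, when many L-plastin-positive cells with macrophage morphology lack mpeg1:mCherry signal. Samples from that window need to be counted by L-plastin, with Mpx and H&E staining to check what the cells are.

Her eyes were collected at 21 days. Overlap between L-plastin and mpeg1:GFP is complete by about two weeks after the lesion, and the reporter also serves well in uninjured controls. There is consequently no reason to expect selective undercounting in either group, and she does not need to restain or recount.

She should continue by expressing each section as 100 × count / length in µm, using the base of the outer nuclear layer for length. She can then average the four sections and compare treatments with the fish as the unit of replication. The result should be described as microglia and macrophages combined, because GFP does not reveal whether a cell was originally resident or entered from outside.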